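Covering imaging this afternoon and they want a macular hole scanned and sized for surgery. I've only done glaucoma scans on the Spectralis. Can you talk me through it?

Size it on a radial scan. Holes are often oval and can point any way, so even dense horizontal lines can undersize them.

1. Choose the Retina application and central fixation. Have the patient look at the middle of the target even if part disappears, or use the external target for the other eye.
2. Manually center a 24 or 48 line radial scan on the hole, repeating it if decentered. Add a 15° × 5° horizontal volume, with about 49 lines and ART 9 to 16.
3. Switch to the 1:1 µm view and select the radial slice where the hole is widest.
4. Caliper the narrowest gap in that slice, parallel to the pigment epithelium, excluding any operculum. This is the minimum linear diameter: small is up to 250 µm, large over 400.
5. Measure the base just above the pigment epithelium.

Note the scan mode and any vitreomacular traction or epiretinal membrane, save the caliper image, and scan the other eye.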